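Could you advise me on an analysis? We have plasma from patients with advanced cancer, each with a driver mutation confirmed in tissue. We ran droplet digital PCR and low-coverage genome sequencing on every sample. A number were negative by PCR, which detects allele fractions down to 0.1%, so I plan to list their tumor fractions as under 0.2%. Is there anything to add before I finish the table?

Drop that ceiling, because plasma negative at one locus can carry substantial tumor signal genome-wide. Run ichorCNA, but first learn where it bottoms out in your hands. It sometimes sticks near 5%, yet often goes below 3% or to zero despite tumor DNA being present. Score healthy samples excluded from your reference panel alongside independently confirmed low-burden patient samples, since healthy ones alone may read too low. List plateau values as unquantifiable. Treat negatives well above your floor as plausibly real signal, and check them against tissue profiles, adjacent draws and clinical course.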